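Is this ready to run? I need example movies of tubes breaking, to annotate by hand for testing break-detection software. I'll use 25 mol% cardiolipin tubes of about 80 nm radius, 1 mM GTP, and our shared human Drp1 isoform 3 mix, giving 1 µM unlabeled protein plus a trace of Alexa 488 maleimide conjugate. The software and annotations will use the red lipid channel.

A mixture like yours can look fully active even when its fluorescent members contribute nothing, because the rest compensate. This dye can abolish Drp1's lipid-stimulated GTPase activity, so green signal may underreport the scaffolds that cut. Results differ among labs, and anyone interpreting that signal should check the conjugate alone for binding and stimulation.

For that to mislead you, though, you would have to infer something from the protein's fluorescence. You need only breaks in a red tube, which are equally good examples whichever molecules make them. Go ahead as planned, mark the breaks, and score the software against your annotations.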